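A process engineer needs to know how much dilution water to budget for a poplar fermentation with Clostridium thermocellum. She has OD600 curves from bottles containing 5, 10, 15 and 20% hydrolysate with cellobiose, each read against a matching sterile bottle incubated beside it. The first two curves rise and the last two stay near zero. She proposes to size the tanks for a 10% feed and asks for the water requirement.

At hydrolysate fraction f, each liter needs (1 − f)/f liters of diluent. That is nine liters at 10% but four at 20%, so the budget depends on what the flat curves mean.

A reading against water combines cell turbidity T and background absorbance A, giving W = T + A. Subtracting the sterile bottle's absorbance B gives R = T + A − B. Over time, therefore, ΔR = ΔT + (ΔA − ΔB).

The curve measures growth only if both liquids change color equally. However, wild-type and tolerant C. thermocellum can lighten poplar hydrolysate enough to make R negative. A flat curve may simply mean that fading equals turbidity gained.

Centrifuging removes T, so the sample's own supernatant reads S = A. It follows that T = W − S.

She should repeat the higher concentrations, measuring W and S at identical dilution and path length from inoculation onward, and look for T rising beyond replicate noise. The bias is poorly quantified and the correction needs checking locally, so cell counts should settle borderline bottles. She can then calculate water from the highest fraction supporting adequate growth.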